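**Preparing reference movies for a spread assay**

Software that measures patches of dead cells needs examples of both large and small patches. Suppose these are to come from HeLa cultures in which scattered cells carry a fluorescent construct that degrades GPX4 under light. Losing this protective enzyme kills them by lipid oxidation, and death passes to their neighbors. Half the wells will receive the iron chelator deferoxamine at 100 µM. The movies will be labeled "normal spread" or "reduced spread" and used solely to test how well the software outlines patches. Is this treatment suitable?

Add deferoxamine at 100 µM as planned, and keep it in the medium throughout filming. In HeLa cells triggered by light-driven GPX4 loss, it inhibits the passage of death to neighbors, which is the effect these movies require.

The reagent becomes misleading when the question is whether the triggered cells themselves need iron. In the same system they die despite deferoxamine, although a second chelator, 2,2′-bipyridyl, protects them at 100 µM. Experience with this varies by laboratory, so investigators asking that question compare both compounds in their own cultures and score the two populations separately.

Here, the labels describe only how far death travels. They make no claim about what kills the first cell or where the relevant iron lies, and they hold whatever the reason for that cell's lack of protection. Its death is even convenient, since it leaves a small target for the software to outline.

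Give the comparison wells matching solvent, use the same illumination and imaging settings for both sets, and record the movies with deferoxamine as the only inhibitor.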